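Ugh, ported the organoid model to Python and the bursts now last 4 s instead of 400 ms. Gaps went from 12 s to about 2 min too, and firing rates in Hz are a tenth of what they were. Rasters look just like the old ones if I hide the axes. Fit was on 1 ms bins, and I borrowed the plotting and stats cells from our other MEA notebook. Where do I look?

Look at the bin width in the borrowed cells. They're almost certainly treating your 1 ms bins as 10 ms. Durations and gaps ten times longer, rates ten times lower and identical rasters are just what that would produce, so the model itself is probably fine.

1. Search those cells for dt, bin_size, fs and any hard-coded 0.01, 10 or 100. For 1 ms bins you want a width of 0.001 s, or a sampling rate of 1000 Hz. Time should be the bin index times that width, and rate should be the count per bin divided by it. Check the default arguments of helper functions too.
2. If those are right, check the simulation's output step. Output every 0.1 ms, read as 1 ms bins, gives the same symptoms, and 0.1 ms is the default step in Brian2 and NEST. In that case, rebin to 1 ms before analysis.
3. Check whether a borrowed cell overwrites a variable the simulator also uses, such as dt. Give the simulation step and analysis bin separate names, restart the kernel and run from the top.

The quickest way to separate these is to count the samples across one burst in the raw output. About 400 means the simulation is right and the conversion to seconds is wrong. About 4,000 means it's stepping at 0.1 ms or, if the step really is 1 ms, that the dynamics are scaled wrongly, so compare dt/tau and the rate-to-count conversion with the original code.

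Once it's fixed, recheck any smoothing windows and burst thresholds defined in bins, since those will have been tuned for the other notebook. Passing in a fake train with one spike every 100 bins of 1 ms should give you 10 Hz.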